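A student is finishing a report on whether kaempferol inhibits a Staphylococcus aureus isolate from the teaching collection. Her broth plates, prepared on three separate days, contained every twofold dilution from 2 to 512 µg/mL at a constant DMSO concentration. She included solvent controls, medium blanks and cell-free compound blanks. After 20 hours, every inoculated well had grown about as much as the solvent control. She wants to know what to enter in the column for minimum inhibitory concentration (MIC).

A hasty entry of "inactive" would claim too much, because these plates cover one isolate, one range and one reading time. The right entry follows from how the readings arise.

First, a well's optical density is roughly the sum of contributions from medium, compound and cells. Subtracting the matching compound blank leaves the cells. Subtracting the medium blank from the solvent control likewise leaves uninhibited growth.

Second, the ratio of those differences is the fraction of growth remaining, so:

Percent inhibition = 100 × [1 − (test − compound blank)/(solvent control − medium blank)].

Third, the MIC is the lowest concentration that reproducibly prevents growth. Writing "MIC > 512 µg/mL" therefore makes a claim about the lower concentrations as well as the highest.

Fourth, ask what supports that claim. If only the highest concentration has been tested, it rests on the assumption that inhibition rises with dose. Some flavonols, including kaempferol, can break that assumption by inhibiting S. aureus over one or two dilutions and permitting growth at two to four times the MIC. The evidence for this is narrow and laboratories disagree, so the check for any given strain is to read a complete twofold series across about 8–512 µg/mL.

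This student already has that series. She tested every step from 2 to 512 µg/mL, and each one grew on all three days. No skipped dilution remains in which a window could hide, and she is inferring nothing from the top well alone.

She can therefore read the plates in the usual way. She calculates inhibition for each concentration, tabulates the values, and enters "MIC > 512 µg/mL," noting the isolate, the range and the 20-hour incubation. There is no reversal to investigate, and this entry needs no further experiment.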